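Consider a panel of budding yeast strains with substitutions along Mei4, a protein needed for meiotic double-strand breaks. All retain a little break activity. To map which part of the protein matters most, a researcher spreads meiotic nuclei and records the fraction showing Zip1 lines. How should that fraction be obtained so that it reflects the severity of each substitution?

Use NDT80 cells at each strain's prophase peak, and divide Red1-positive nuclei with at least two Zip1 lines by all Red1-positive nuclei.

Synapsis depends on accumulated breaks, which roughly equal rate multiplied by active time. Prolonged ndt80 arrest probably extends that time for alleles that remain active. These can approach universal synapsis while others barely move, so no common factor cancels and rankings can reverse. Selecting by Red1 matches stage while leaving time untouched.

This reasoning comes from spo11 mutants under long, cold arrest. Test it for Mei4 with paired arrested cultures.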